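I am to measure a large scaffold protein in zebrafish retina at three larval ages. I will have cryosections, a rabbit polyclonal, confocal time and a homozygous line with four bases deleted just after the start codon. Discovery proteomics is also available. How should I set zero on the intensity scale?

The obvious zero is something lightly damaged and presumed silent. Such things often keep working a little, enough for a sensitive readout. A receptor inhibitor that abolishes one growth factor's signal, LDN-193189, only weakens the same signal triggered by another.

My mutant retains almost its whole gene. If it makes protein, subtracting it would understate every age.

In mammals, on evidence from one protein, such frameshifts can leave up to roughly 10%, probably through downstream initiation. Intervening out-of-frame ATGs and an absence of peptides in proteomics don't exclude it. In fish this is only a suspicion, so I'll obtain an independent gene deletion, confirm that its transcript is gone, and stain it beside mutant and wild type. Until then, I'll subtract only a no-primary control and treat faint staining as possibly real.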